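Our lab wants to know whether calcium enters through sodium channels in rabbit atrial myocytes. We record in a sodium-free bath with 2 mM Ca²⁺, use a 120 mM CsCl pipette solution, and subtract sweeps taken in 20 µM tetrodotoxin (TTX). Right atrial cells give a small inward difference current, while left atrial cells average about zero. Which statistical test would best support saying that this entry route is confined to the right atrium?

**Best answer:** Calling the left atrium negative could mean dismissing a current that is really there. Cs⁺ permeates Na⁺ channels slightly, and you have sixty times more Cs⁺ inside than Ca²⁺ outside. TTX stops both flows, so your subtraction gives:

I(control) − I(TTX) = inward Ca²⁺ current + outward Cs⁺ current.

Zero may simply mean that they balance, and no statistical test can separate them. You need new recordings from both atria with impermeant N-methyl-D-glucamine (NMDG⁺) replacing the Cs⁺.

1. Prepare an internal solution of 150 mM NMDG, 4 mM Mg-ATP and 5 mM EGTA. Bring it to pH 7.3 with HCl, expecting to need nearly equimolar acid, and correct any overshoot with Tris base. Let no Cs⁺, K⁺ or Na⁺ in through stocks or titrants. Set the measured osmolality just below the bath's.
2. Superfuse with 150 mM NMDG, 2 mM CaCl₂, 1 mM MgCl₂, 10 mM HEPES and 10 mM glucose, adjusted to pH 7.4 with HCl.
3. From a holding potential of −100 mV, apply steps from −90 to −25 mV in 5 mV increments, which limits L-type overlap.
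4. Repeat in your 20 µM TTX, subtract, and normalize to capacitance.
5. Examine each cell before averaging. If a difference current is outward or reverses at a negative voltage, dialyze longer and check for drift.
6. Confirm that the inward current vanishes when you hold at −50 mV but persists in 100 µM Ni²⁺ and 1 µM verapamil.
7. Compare the complete current–voltage curves between atria.

Direct evidence for this unmasking is limited and comes from mouse ventricle, so the outcome in rabbit atrium is open. If inward current appears in your left atrial cells after the switch, the earlier zero reflected cancellation.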